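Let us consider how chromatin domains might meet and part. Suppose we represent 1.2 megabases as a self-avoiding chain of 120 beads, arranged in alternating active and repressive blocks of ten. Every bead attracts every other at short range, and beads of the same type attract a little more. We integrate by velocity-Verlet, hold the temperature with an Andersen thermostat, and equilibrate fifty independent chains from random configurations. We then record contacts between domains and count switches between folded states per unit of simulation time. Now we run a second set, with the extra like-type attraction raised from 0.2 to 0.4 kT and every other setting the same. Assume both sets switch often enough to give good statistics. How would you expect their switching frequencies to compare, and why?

A switch between folded states generally requires like-type domains to separate or exchange partners. Their contacts must be broken before new ones are fully formed, so the rate depends roughly exponentially on the free energy lost along the way. An extra 0.2 kT is small for one bead pair, but two ten-bead blocks can share roughly five to twenty contacts. The barrier could therefore rise by about 1 to 4 kT, while the rate at which separated domains diffuse together changes much less.

One possible complication is that switching counts depend on both meeting and parting. If domains almost never stuck at 0.2 kT, stronger attraction could create more recognisable associations and raise the count. That would require the weaker set to be mostly unassociated, which fits poorly with a chain that has general attraction and already switches frequently between folded states. The same state definitions should be used for both sets, so that brief brushes are not mistaken for switches.

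The Andersen thermostat also affects kinetics, because randomising velocities acts like friction. Its collision frequency is identical in both sets, however, so it mainly sets their common timescale and is unlikely to reverse their order.

The 0.4 kT chains should therefore switch less often, with longer-lived contacts between like-type domains, because stronger cohesion deepens the folded states and makes escape harder. A severalfold slowdown is a reasonable rough expectation, and tenfold or more is possible if many contacts must break together.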